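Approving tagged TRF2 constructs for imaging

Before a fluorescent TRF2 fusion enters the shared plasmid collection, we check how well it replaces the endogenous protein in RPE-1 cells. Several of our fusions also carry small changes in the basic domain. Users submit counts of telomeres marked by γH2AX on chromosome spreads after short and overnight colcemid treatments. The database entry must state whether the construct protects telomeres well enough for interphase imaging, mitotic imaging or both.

1. Add untreated interphase nuclei to every submission. A short arrest stands in for interphase only if telomeres stay protected for roughly the first four hours of mitosis. Even one altered TRF2 residue seems able to cut that time, so spreads alone could disqualify a construct that works in interphase.
2. Run parental, knockdown plus vector and untagged wild-type rescue cells alongside the fusion. Nuclear foci must rise with knockdown and fall with rescue for a clean result to count.
3. In each of three biological replicates, score 45 nuclei, 15 spreads at 2 h and 30 spreads at 24 h, using 100 ng/mL colcemid for the arrests.
4. Calculate fusion minus untagged rescue for each sample type, because detection differs between nuclei and spreads.
5. Judge interphase protection from the nuclei. If they are normal but 2 h counts are raised, enter "accelerated mitotic deprotection". If they are raised too, enter "possible inherited damage".
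6. Score G2 cells separately before approving a construct for late-G2 imaging, since unstaged nuclei can hide a brief defect.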